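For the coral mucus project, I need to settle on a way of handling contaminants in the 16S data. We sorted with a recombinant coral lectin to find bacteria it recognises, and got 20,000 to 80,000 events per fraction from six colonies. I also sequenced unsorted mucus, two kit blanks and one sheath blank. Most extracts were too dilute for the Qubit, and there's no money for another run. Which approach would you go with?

I'd use the blanks to flag suspect sequences, review those by hand, and rely mainly on enrichment within each colony to choose hits. Three blanks give little statistical power, and decontam's frequency method needs the DNA concentrations you lack.

- Run decontam's prevalence method at a threshold of 0.5 as a guide, working with sequence variants rather than genera. Inspect the sheath blank separately, since it alone captures sorter contamination.
- Remove host, mitochondrial and chloroplast reads, then variants that are about as prominent in blanks as in positive fractions, or more so, and scarce in unsorted mucus. Keep abundant mucus taxa with only a few blank reads, which probably reflect cross-talk.
- For variants detected in mucus, compare positive with negative fractions for each colony, using a pseudocount. Shortlist variants enriched in, say, four of six colonies. Be wary of any that rise as event counts fall, because smaller fractions carry proportionally more contamination.
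- Repeat the ranking with and without contaminant removal, and favour hits that survive both.
- Keep a second, unscored list of variants undetected in mucus, recurring in positive fractions and scarce in blanks and negatives. Even apparent skin or environmental contaminants may bind, wherever they came from. Treat these as tentative, since reagent DNA also recurs and three blanks can miss it.

Avoid subtracting blank counts or deleting everything found in a blank, as both can discard real binders. If you recorded library concentrations before pooling, those can support the frequency method as a free cross-check.

Your blanks don't cover the lectin preparation, so distrust Escherichia if you expressed it in E. coli. Staining isolates, with and without a competing sugar, will test the candidates that matter from both lists.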